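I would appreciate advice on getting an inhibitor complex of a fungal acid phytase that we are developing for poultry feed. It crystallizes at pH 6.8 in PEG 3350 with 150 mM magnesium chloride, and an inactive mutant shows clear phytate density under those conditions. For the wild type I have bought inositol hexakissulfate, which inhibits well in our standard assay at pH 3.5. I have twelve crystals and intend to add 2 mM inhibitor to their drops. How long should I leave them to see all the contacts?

Settle the pH before the time. A sulfated mimic can bind about a hundredfold more weakly 2.5 units higher, so your drops could yield empty sites. The mutant offers no guarantee: phytate can take up protons, whereas sulfate esters stay ionized and may need nearby carboxylates protonated instead.

1. Measure IC50 from pH 6.8 down to about 2.5 at fixed substrate concentration. For competitive inhibition, calculate Ki = IC50/(1 + [S]/Km), using each pH's own Km.

2. Use spare crystals to find the most inhibitory pH they survive.

3. Make a fresh PEG solution with concentrated buffer, such as 0.6 M glycine if you choose pH 3.0. Add inhibitor close to its solubility limit, omit magnesium if the crystals allow, and check the final pH.

4. Soak for 10–25 minutes, then cryoprotect with pH, buffer and inhibitor unchanged. If diffraction deteriorates, soak more briefly or lower the pH in stages.

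5. Require omit density for the whole ligand, and orient it by its axial sulfate.

The evidence for this recipe is narrow, and removing divalent salt may account for some of the benefit, so let your own curves decide.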